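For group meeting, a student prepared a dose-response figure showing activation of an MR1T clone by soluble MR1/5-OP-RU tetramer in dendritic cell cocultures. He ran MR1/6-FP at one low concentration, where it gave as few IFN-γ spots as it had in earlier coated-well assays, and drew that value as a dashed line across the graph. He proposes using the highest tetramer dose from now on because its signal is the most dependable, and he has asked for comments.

The dashed line extends through concentrations at which the control was never measured. In dendritic cell cultures, MR1/6-FP can sit at baseline over low doses and then turn upward at the top, just where he intends to work. Drawing it flat may exaggerate specificity there. The coated wells cannot fill the gap, because they leave out uptake and possible ligand transfer by presenting cells.

The essential repair is to measure the control at every dose with dendritic cells present. He should dilute both tetramers in parallel, from his maximum to well under 0.1 pM, and draw two curves. The dashed line should represent cocultures given no reagent. His working dose should produce a distinct but submaximal 5-OP-RU response while 6-FP remains on that line. Expect the agonist midpoint at roughly 1 pM or somewhat less.

Next he should fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with slope h, and test EC50 differences with an extra sum-of-squares F-test. A control that rises without a plateau is best described by the dose at which it departs from background.

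Such an upturn has been documented with just one clone, and its cause is unknown, so he must establish its onset and size himself. If it appears, he should test plate-bound reagent, leave out the dendritic cells, and compare anti-MR1 with isotype antibody. Blocking needs a full titration, since it moves the 5-OP-RU curve about thirtyfold and may seem ineffective on the plateau.

Any comparison with monomer or free 5-OP-RU should count four ligands per tetramer, assuming full loading.

Finally, to claim 5-OP-RU transfer, he should show that MR1-knockout presenting cells lose the response, that wild-type MR1 restores it, and that a presentation-defective mutant does not. A 6-FP response would still need its own controls before he could call that ligand an agonist.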